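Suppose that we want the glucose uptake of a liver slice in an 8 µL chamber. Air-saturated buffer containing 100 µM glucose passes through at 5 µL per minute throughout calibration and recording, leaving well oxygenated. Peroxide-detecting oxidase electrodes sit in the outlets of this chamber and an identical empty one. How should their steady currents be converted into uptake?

Oxygen shortage is the familiar worry with oxidases, but the buffer is still well oxygenated at the outlet. The small volume also invites thought, because a sensor that detects its own product reads high if that product collects around it. In a stagnant drop, leftover peroxide can sustain the current as glucose falls, concealing uptake. That requires the washing to stop, however, and here the same stream carries peroxide away during both calibration and measurement.

Direct calibration therefore applies. Subtract each electrode's background and divide by its calibration slope to obtain the outlet concentration. Subtract the slice chamber's value from the empty chamber's, and multiply by the flow rate. Each 1 µM of difference corresponds to an uptake of 5 pmol per minute.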